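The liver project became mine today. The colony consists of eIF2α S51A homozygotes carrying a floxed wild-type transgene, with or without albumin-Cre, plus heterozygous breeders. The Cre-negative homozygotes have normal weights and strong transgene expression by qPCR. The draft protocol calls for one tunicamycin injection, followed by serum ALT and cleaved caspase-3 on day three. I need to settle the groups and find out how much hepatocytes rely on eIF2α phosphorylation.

Normal weight doesn't tell me how these mice handle ER stress. All that mRNA may add little protein, leaving most eIF2α unphosphorylatable, so even Cre-negative homozygotes could die before day three.

I need Cre-negative heterozygous carriers as controls, with rescued homozygotes treated as possible partial mutants. The evidence for this is thin, so I'll check our line by blotting liver protein and piloting both zygosities, with and without Cre, across all three days under humane endpoints. Provisionally, I'll collect by 24 hours, before the weakest group is likely to deteriorate.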